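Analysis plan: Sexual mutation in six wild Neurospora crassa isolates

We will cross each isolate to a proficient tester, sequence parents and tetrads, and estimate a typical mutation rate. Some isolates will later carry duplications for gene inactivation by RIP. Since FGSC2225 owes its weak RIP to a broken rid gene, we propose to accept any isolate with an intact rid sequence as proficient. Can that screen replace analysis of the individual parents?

Passing isolates on sequence alone could admit a deficient parent and roughly halve the estimate from its cross. A rid defect is the probable cause in FGSC2225, but mating type and background also differ, and an intact gene may not be enough. Eligibility will therefore rest on activity.

For rates, we will assign mutations to parental genomes and score clustered C-to-T or G-to-A changes in well-covered duplications. An isolate contributing almost none across many asci will be reported separately, and its partner's own count per ascus will stand unhalved.

For gene inactivation, we will use proven backgrounds. If another isolate is needed, it and a proven strain of the same mating type, carrying the same duplication, will each be crossed to one proficient partner. We will sequence the duplication in 10 to 20 inheriting progeny per cross. Similar RIP qualifies the isolate, much less than the control indicates deficiency, and RIP in neither is uninformative. For a deficient isolate, we will first try crossing the duplication into a proficient background, and confirm RIP in the resulting strain before using it.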